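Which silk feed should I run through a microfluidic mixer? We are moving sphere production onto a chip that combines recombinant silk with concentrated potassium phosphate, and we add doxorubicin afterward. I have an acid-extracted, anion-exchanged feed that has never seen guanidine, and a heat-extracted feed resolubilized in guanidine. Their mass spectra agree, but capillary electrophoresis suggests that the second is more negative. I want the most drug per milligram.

Run both feeds and choose by testing the particles leaving the chip. Electrophoresis of the feed misses changes during assembly: the less negative acid feed can yield spheres with about double the negative zeta potential and substantially greater uptake. Support is thin, so check with your mixer. Measure washed spheres in 10 mM NaCl, soak them overnight in doxorubicin, and calculate loading as concentration drop × volume / sphere mass. Precipitation and redissolution in guanidine thiocyanate can make the feeds give similar-looking spheres, but whether charge and uptake also converge remains untested.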